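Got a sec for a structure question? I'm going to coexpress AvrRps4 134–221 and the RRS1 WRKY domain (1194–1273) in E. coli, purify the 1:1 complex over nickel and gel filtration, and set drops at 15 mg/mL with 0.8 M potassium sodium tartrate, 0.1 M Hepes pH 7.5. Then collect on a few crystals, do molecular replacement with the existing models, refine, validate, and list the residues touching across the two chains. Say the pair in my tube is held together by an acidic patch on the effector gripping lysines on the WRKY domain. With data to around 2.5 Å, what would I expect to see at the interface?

You should see the effector's acidic patch packed against the lysine-bearing face of the WRKY domain, with Asp and Glu carboxylates roughly 2.7 to 3.5 Å from lysine amino groups. Expect a few salt bridges, surrounded by hydrogen bonds and some hydrophobic packing, including against the lysines' aliphatic stems. The lysines in and around the WRKYGQK motif are the natural candidates, though the map will have to tell you the exact pairs.

The one thing that gave me pause is the tartrate, since 0.8 M gives an ionic strength above 2 M and will screen charge attraction. To change what you see, it would have to pull the complex apart or favour a different arrangement. But you're starting with a purified complex of roughly 20 kDa at about 0.75 mM, and a pair that survives gel filtration typically has a dissociation constant in the low micromolar range or tighter. That leaves plenty of room for weakening. Screening also affects partly buried, hydrogen-bonded ion pairs less than long-range attraction, and tartrate is a salting-out agent that tends to favour burying surface. I'd expect the solution interface to carry over into the crystal.

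At 2.5 Å, side chains held in the interface should be clear enough to assign partners, even where exposed lysines elsewhere have weak density. Distances will be good to a few tenths of an ångström, so your contact list should show those acidic residues paired with WRKY lysines.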